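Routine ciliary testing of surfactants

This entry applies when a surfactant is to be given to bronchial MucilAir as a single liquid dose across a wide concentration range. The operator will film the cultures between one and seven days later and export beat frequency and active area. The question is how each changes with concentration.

Measure survival on every insert you film whenever any concentration might kill. Either video readout can remain high in largely dead tissue, so an area threshold cannot screen out damage.

1. Save medium for lactate dehydrogenase before filming, to detect cell lysis.
2. After filming, wash, run resazurin and fix for histology, to assess health independently of movement.
3. Divide each blank-corrected resazurin signal by the corrected vehicle mean, so that inserts share a viability scale.
4. Graph frequency and area against viability before fitting curves, to expose disagreements. Describe low area in living tissue as ciliary impairment, and largely dead tissue as damaged regardless of its motion.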